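A hasty reader would pick the lung organoid medium giving the brightest differentiation markers. Yet withdrawing growth signals while adding the inducing drug can leave organoids unhealthy and hard to separate into live cells. Nobody knows why.

Likewise, yeast gene arrays can gain fewer copies from two strong DNA nicks than from an unequal pair, possibly because simultaneous breaks frustrate repair. What recurs is a pattern, in which maximum drive misses maximum output.

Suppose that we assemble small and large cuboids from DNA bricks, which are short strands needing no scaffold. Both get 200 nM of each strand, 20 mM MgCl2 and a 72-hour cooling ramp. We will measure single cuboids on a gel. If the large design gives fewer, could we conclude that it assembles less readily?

Both designs meet just one extreme setting, and output measured past its peak understates what is achievable.

| System | Drive | Wanted output |
|---|---|---|
| Organoids | Withdrawal plus drug | Live differentiated cells |
| Yeast | Two strong nicks | Added copies |
| Bricks | Days of warmth | Single cuboids |

Scaffolded origami can fold within one to four hours, with later warmth mainly adding aggregates, probably through association. Large cuboids might therefore form well and then clump. This is only a suspicion, since bricks may really need longer.

To test it, denature each mixture and follow light scattering during 1 °C cooling steps of 30 minutes. Anneal each design only where its signal rises strongly, extending dwells where it keeps climbing, then cool quickly to 4 °C. Compare with the 72-hour samples by gel and imaging before blaming size.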